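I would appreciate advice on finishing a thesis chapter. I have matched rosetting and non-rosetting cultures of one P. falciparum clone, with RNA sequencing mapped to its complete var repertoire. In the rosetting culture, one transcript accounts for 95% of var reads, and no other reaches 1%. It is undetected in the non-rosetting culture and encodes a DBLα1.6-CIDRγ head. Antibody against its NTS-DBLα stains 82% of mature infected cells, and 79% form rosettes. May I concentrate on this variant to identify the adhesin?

Yes, go ahead with that variant. Exclusivity and staining can mislead when selection leaves two or more abundant var transcripts, because a passenger may share the cell surface with the adhesin. Your culture has one transcript at 95% and nothing else reaching 1%, so there is no abundant rival to test. This is ordinary single-variant expression, and the head structure also favors rosetting.

What remains is routine functional confirmation. Incubate uninfected erythrocytes with its NTS-DBLα, starting at 100 µg/ml for an hour on ice, and measure binding by flow cytometry. Include known rosetting and non-rosetting NTS-DBLα proteins as controls, with the adjacent CIDR as a comparator.

Next, add your purified IgG to rosetting cultures at 0.1–100 µg/ml for an hour at 37°C. Count rosettes against cultures given IgG to an irrelevant variant, and complete the staining comparison with your non-rosetting culture.

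If binding and disruption agree with the staining, name this variant as the adhesin. If the protein does not bind, check its folding and then try its other domains.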